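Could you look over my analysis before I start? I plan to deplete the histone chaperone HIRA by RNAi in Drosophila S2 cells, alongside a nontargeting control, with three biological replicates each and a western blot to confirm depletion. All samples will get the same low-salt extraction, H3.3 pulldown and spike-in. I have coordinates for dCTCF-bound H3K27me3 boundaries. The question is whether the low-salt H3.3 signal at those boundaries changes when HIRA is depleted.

Compare knockdown with control directly, using the same boundary windows and the same normalization in every sample. Fix the windows before looking at the differences, and orient each boundary so that its active side faces the same way. Once the blot confirms depletion, scale the libraries by the spike-in and calculate the mean boundary signal for each replicate. Report the difference between conditions with its uncertainty across replicates, and show the average profiles with their flanks.

These boundaries do cause trouble when someone uses H3.3 to judge how fast nucleosomes are replaced. In S2 cells, their averaged low-salt H3.3 peak coincides with a dip in metabolic labeling of new histones, so the peak alone cannot support faster exchange.

Your question, however, is whether the low-salt H3.3 signal changes. That signal is your outcome, and your controlled design measures it, so you don't need a turnover assay. Run the experiment as designed, and state whether HIRA depletion raises, lowers or does not detectably alter low-salt H3.3 at the boundaries.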